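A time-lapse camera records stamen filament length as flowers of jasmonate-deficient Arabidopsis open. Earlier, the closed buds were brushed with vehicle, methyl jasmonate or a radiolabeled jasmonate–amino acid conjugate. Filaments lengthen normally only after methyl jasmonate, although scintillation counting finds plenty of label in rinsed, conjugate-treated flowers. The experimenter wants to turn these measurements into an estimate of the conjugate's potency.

Consider how extra growth arises. In a simple model below saturation, elongation above vehicle is R = a × d × C. Here C is the applied concentration, d describes delivery to responsive stamen cells at the right stage, and a is activity.

Measuring R/C gives only the product a × d. A zero therefore says nothing about a unless d is appreciable.

Methyl jasmonate cannot supply d, because a volatile ester travels differently from a polar conjugate. Neither can the counts, which sum parent compound and breakdown products across sepals, petals and every other floral part.

We need a similarly transported compound whose a is known to be positive, namely JA-Ile. Brush it on at the same concentration and schedule. Expect little response, since spraying it essentially fails to restore fertility, although the barrier is inferred and brushing needs its own check.

If JA-Ile fails, report no potency and change the route or readout. If it works reproducibly, calculate R(candidate)/R(JA-Ile). This equals relative activity multiplied by relative delivery, so a low ratio can still reflect either.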